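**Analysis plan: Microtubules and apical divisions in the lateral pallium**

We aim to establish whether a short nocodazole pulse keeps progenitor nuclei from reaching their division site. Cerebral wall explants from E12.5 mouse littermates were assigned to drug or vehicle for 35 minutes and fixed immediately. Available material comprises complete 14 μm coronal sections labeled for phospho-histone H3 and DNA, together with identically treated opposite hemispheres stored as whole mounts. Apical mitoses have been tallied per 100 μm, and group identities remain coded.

**Rationale.** A direct test of these tallies would confuse altered cell number with altered tissue shape. Progenitors deprived of microtubules become squat, leaving a thinner wall with an apical surface some 1.2–1.3 times as long. This alone would depress density by approximately 20%. Our main analysis will therefore multiply treated densities by the measured lengthening.

1. **Measure the surface.** At matched rostrocaudal levels, we will trace the full apical contour between the same anatomical landmarks. Windows of preset width cannot serve this purpose because they conceal expansion.

2. **Estimate the factor.** As only fixed material exists, s will be treated length divided by mean control length within each litter.

3. **Adjust the densities.** Each treated explant will be assigned the value s × 100 × mitotic count / traced length in μm. Total mitoses between the landmarks provide an equivalent correction and will serve as an arithmetic check.

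4. **Seek independent confirmation.** Results elsewhere are inconsistent, and spreading may not occur at this stage or under our conditions. We will measure wall thickness in sections and stain the whole mounts for ZO-1 to measure endfoot area en face. If the surface is unchanged, raw densities will stand.

5. **Assess the second dimension.** A treated/control endfoot area ratio near s will support the length correction. A ratio near s² will indicate equal spreading across the section plane, and we will then multiply by s², since section thickness is constant. We will state whether this choice reverses the effect.

6. **Compare and report.** We will tabulate raw density, s and corrected density. Confidence intervals will come from resampling litters and recalculating s each time, so that its uncertainty enters the comparison.

7. **Limit the conclusion.** A deficit that persists will be described as compatible with impaired apical migration. One that disappears will be considered explicable by spreading. Neither outcome quantifies blocked arrivals, because nocodazole may also slow departure from mitosis. That measurement will require time-lapse tracking.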